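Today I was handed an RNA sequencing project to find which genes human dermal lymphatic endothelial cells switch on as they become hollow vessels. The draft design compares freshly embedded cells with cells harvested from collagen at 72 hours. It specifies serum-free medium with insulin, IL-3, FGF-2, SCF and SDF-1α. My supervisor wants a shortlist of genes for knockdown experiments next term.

I should add 10 µM each of forskolin, SB239063 and tubacin, plus 100 µM IBMX, right after gelation and again with the 48-hour medium change. That should give branched, open tubes by harvest. Otherwise I would mostly sequence cords that appear to be falling apart, and my shortlist could describe disassembly. Since this recipe has only one laboratory behind it, I will confirm lumens in confocal sections of CD31-stained sister gels before extracting RNA. The drugs will also change transcription, so I will include factors-only gels and drug-treated monolayers to help interpret the candidates.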